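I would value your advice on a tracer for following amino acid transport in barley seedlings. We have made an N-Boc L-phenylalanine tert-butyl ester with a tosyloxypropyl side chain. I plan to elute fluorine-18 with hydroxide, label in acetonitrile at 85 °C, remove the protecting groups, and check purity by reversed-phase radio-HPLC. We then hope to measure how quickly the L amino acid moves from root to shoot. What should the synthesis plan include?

The most important addition is a measurement of enantiomeric excess (ee) before and after labeling. Boc precursors of m-[18F]FET and [18F]FET-OMe give partly or nearly racemic product under this kind of heating, probably because base removes the alpha proton. Your compound may behave differently, but it has a similar stereocenter and needs checking. Reversed-phase HPLC would hide any D isomer, which your camera would count along with the L.

First, find chiral HPLC conditions that separate a racemic standard. Run the precursor and calculate ee = 100 × (S − R)/(S + R). If it is already low, repair the precursor synthesis before going further.

Next, label with tosylate as the eluent. For the tyrosine-type Boc tert-butyl ester, this cuts a loss of about 20 points roughly in half, so it is a sensible starting point for yours.

1. Pass 2 mL of water, and nothing else, through a 46 mg carbonate QMA cartridge.
2. Load the fluoride and follow it with 0.5 mL of anhydrous methanol.
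3. Release it with 4 mg of tetrabutylammonium tosylate dissolved in 0.5 mL of methanol.
4. Remove the solvent at 60 °C for 5 minutes, using reduced pressure and argon.
5. Introduce 5 mg of precursor in 0.5 mL of anhydrous acetonitrile, and hold at 85 °C for 5 minutes.

Then determine the product's ee from the radioactive peaks. Should the esters fail to separate, heat the product in 6 M HCl at 120 °C for 10 minutes, with a standard of known ee in parallel. Neutralize both and analyze them on a teicoplanin column.

If labeling costs more ee than your experiment can tolerate, an N-trityl tert-butyl ester is the best next candidate, though it will need the same check. Start the seedling work only once the product's measured ee justifies calling the signal L amino acid transport.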